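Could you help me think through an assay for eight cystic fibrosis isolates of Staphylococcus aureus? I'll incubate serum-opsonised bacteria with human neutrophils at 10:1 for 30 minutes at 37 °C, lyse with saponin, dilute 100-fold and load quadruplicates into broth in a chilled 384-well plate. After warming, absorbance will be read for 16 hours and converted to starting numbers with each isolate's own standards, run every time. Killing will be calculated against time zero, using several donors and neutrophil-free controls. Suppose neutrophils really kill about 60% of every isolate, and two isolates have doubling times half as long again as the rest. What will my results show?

A growth curve counts bacteria by how long they take to reach a set absorbance, with each halving of the inoculum adding one doubling time. Leaving 40% alive therefore delays the curve by about 1.3 doublings. For illustration, that is roughly 40 minutes for an isolate doubling every 30 minutes, and 60 minutes for one doubling every 45.

That longer delay would look like extra killing on a shared calibration, but each of your isolates has its own standards in every run, so both delays convert back to 40% survival. Ordinary lag is built into those standards too, and chilled loading gives the wells a common start. Survivors could take a little longer to recover from neutrophil exposure, nudging apparent killing upwards, but that would need to be a sizeable fraction of a doubling time to alter the picture. Sixteen hours is ample for the slower pair.

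You should see about 60% killing for all eight isolates, with some donor and well scatter. The two slow growers will turn turbid later but give essentially the same percentage.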